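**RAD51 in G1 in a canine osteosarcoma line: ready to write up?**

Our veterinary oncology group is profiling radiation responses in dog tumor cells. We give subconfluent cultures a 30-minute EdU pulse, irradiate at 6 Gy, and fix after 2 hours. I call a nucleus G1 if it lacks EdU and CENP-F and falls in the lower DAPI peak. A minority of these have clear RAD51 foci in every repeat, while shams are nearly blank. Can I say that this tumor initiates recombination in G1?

**Best answer**

Your cells were free to divide during the two hours between irradiation and fixation. Any G2 or mitotic cell that did so left two damaged daughters with low CENP-F, G1 DNA content and no EdU, because replication ended before your pulse. You would correctly call them G1, although they were hit in another phase. The G2 checkpoint can leak, and neither blank shams nor consistent repeats rule this out.

The deciding experiment is to repeat the assay with division prevented.

1. Find the lowest nocodazole concentration that makes your unirradiated line collect mitoses with no anaphases or telophases. Try 50 ng/mL first.
2. Run sham plus vehicle, 6 Gy plus vehicle, sham plus drug, and 6 Gy plus drug.
3. Begin treatment an hour before irradiation and maintain it until the 2-hour fixation. Any wash or replacement medium needs it too.
4. Leave EdU in throughout to catch early S cells, which have little CENP-F. Drop labeled cells, mitoses and nuclei with twice the G1 DNA content, since cells escaping arrest can look like G1.
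5. Count roughly 200 G1 nuclei per group in each of three runs. Report percent positive, adding total focus area times mean focus intensity per nucleus if spots overlap. Subtract from each irradiated group its own sham.
6. Make sure drug-treated S/G2 cells still produce RAD51 foci after irradiation, and stain for RPA to see whether G1 nuclei contain resected DNA.

If nocodazole removes the G1 response, the damage was probably inherited. If the response survives, you have support for G1 recruitment, though not for finished recombination. An intermediate result points to both.

This concern rests on drug effects in one human fibroblast line at one time, so your tumor could behave differently. For much later fixations, follow live cells instead, as extended arrest causes damage itself.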